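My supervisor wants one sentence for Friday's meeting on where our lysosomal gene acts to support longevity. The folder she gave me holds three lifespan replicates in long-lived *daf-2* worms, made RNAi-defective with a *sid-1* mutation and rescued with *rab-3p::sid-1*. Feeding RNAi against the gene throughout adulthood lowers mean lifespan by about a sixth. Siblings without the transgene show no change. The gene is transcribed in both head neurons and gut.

A *rab-3* transgene that is neuronal in young worms can become active in the gut at roughly five days of adulthood. Most of these animals' lives could therefore have included intestinal knockdown, which siblings lacking the transgene would never reveal. My sentence will be, "The gene supports longevity in neurons, intestine or both." Few constructs have been examined, so before narrowing that claim I will cross in a broadly expressed GFP, feed *gfp* RNAi, and compare neuronal and gut signal with vector controls on days 5, 10 and later.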